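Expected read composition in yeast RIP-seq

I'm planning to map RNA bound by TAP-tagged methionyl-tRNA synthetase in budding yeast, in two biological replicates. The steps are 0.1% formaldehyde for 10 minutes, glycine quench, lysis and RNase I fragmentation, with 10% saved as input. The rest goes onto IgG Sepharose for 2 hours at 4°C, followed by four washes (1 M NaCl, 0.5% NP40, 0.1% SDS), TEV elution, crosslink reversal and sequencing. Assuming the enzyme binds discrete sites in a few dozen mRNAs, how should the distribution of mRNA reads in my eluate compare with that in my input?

Your eluate should show distinct peaks over the bound sites in those few dozen mRNAs, enriched relative to input in both replicates. Input reads should spread broadly along transcripts, roughly following their abundance.

Crosslinking preserves the contacts, while RNase I trims away distant RNA, so the enzyme carries short fragments around its sites. RNA stuck to the beads could obscure these only if much of it survived washing and then eluted. Four washes with 1 M salt and detergents remove most uncrosslinked RNA, and TEV selectively releases the tagged enzyme, leaving most bead-bound material behind. Abundant mRNAs will still contribute background reads, but the bound sites should stand out after normalising to input.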